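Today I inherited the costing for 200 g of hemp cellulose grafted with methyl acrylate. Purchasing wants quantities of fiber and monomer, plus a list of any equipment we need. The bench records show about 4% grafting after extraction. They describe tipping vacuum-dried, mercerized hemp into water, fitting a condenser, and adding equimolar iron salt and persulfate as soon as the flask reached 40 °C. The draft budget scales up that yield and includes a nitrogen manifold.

I should not cost anything from that yield yet. The hemp had no time to reswell after drying, which can suppress nearly all grafting, probably by leaving pores shut.

I will give replicate 0.5 g portions 24 hours of gentle stirring in 100 mL of room-temperature water, then graft them in that water alongside unsoaked controls. Hemp's response is uncertain, so I will extend the soak until the extracted mass gain levels off, and budget from that figure. The manifold can wait, since this initiator tolerates air under a condenser at bench scale.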